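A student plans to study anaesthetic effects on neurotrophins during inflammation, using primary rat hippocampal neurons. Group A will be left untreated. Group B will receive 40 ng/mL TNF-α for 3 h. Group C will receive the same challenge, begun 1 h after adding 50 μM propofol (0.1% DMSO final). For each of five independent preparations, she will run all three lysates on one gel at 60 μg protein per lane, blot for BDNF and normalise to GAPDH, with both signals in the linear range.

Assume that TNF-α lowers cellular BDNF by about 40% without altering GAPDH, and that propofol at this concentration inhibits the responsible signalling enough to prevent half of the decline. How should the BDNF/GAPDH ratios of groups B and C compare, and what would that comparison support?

Group C should have a higher BDNF/GAPDH ratio than group B. With untreated group A set to 1.0, B should be about 0.6 and C about 0.8, so C will be roughly a third above B while still falling short of A. A consistent difference across the five preparations would support the conclusion that propofol pretreatment partly protects cellular BDNF from the decline caused by TNF-α.

TNF-α removes 0.4 of the starting level, and preventing half of that loss preserves 0.2. Because GAPDH is steady and both signals are in the linear range, the band ratios should track those amounts. Running each preparation's three lysates on one gel also allows a paired comparison, which keeps variation between cultures and blots from obscuring the effect.

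Group C is the only one that receives DMSO, so could the solvent account for its higher ratio? It would have to raise BDNF protein by about a third within four hours, or lower it by a similar amount to hide the protection. At 0.1%, a routine concentration that neurons generally tolerate well over such short exposures, an effect that large is unlikely. Adding the same DMSO to A and B is an easy way to match the groups, but it should not change the prediction.

The expected order is therefore A > C > B, at approximately 1.0, 0.8 and 0.6.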